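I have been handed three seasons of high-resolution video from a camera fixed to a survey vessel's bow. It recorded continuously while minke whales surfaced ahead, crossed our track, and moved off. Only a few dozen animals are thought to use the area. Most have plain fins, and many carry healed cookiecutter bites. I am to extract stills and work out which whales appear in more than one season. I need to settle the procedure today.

What catches my attention is that the identifying marks are pits, and a bow camera will often see them obliquely. That could help, since pits can stand out at a slant, probably through shading. If I exported only the moments when a whale was side-on with its fin up, I could lose the clearest scars and enter one animal twice.

1. I will save stills wherever fin or body detail can be read, however angled, distant, or partial the view. Clear stills of unmarked whales stay too. This step matters most, because nobody will match a frame I never export.

2. I will sort by surfacing and then by animal, taking the best still of each region from each side and angle. Neighboring frames may be redundant, but different angles are not.

3. My body grade will be focus (1 excellent, 4 moderate, 9 poor) plus contrast (1 ideal, 3 reasonable, 9 poor). The bands are 2–4 excellent, 5–7 good, 10 fair, and at least 12 poor.

4. In another column, for fins only, I will add angle (1 perpendicular, 2 slight, 9 oblique) and visibility (1 complete, 8 obstructed) to that sum. Those bands are 4–6 excellent, 7–9 good, 10–11 fair, and at least 12 poor. Even a perfect oblique still gets 12, so this column cannot veto scars.

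5. I will tabulate view, mark type, body location, and scar count. Each match needs a second examiner's agreement, one conspicuous feature, and multiple body marks if the fin is plain.

6. I know of no measured best angle, so I will watch known scars through several surfacings to see where they fade, then match a subset with and without oblique stills.

7. Scars can last years, but their loss rate is unknown. I will check persistence on whales with distinctive fins and compare identities with any genotypes.

If capture-recapture estimates are wanted later, I will draw a separate subset under uniform quality rules, independent of how marked each whale is.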